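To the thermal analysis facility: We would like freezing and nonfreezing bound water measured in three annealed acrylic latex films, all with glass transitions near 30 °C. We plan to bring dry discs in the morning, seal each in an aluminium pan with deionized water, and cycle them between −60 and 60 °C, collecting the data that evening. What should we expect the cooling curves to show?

Your schedule gives the samples only as long to respond as the instrument takes to run. When a deadline is unrelated to the pace of the process, a response that is still on its way gets recorded as absent. Virologists meet this in urinary tract tissue infected with BK virus. Certain defence enzymes become widespread only at about three weeks, so a harvest timed for faster cell cultures suggests that they are never induced.

Your slow step is probably the penetration of water into the dry polymer. Expect a sharp free-water peak near −20 °C, no colder peak, and total bound water roughly 15–50% below the soaked value. You could wrongly conclude that all the water these films bind is nonfreezing.

Thermal cycling does not replace soaking, so please immerse the films for about a week before we load them. Weigh the discs dry, leave them in excess deionized water at room temperature for seven days, and weigh spare pieces daily. If those are still gaining, report the results as seven-day values. Bring the discs in their water. We will seal and weigh them, heat, cool and heat at 5 °C/min, and look for freezing bound water between −40 and −50 °C on the next cooling scan.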